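Anyone training a network to unmix dyes would assume that excellent validation scores mean accuracy. But when training and validation both use summed pure-dye signals, it can pass and still misjudge real mixtures, probably by relying on tiny spectral differences that real samples don't reproduce.

I also read that a fluorescent gene reporter can retain a scrap of native protein, which the validating antibody then recognises. Stain and reporter overlap beautifully even where expression is wrong. In both cases, the check is made from the thing being checked.

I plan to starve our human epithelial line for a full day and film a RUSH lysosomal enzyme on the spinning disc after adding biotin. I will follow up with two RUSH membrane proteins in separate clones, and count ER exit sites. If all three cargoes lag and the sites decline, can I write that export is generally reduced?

My follow-up cargoes reuse the original apparatus, so they would reuse its faults. The streptavidin hook is my equivalent of the summed signals or the retained scrap. Should starvation hinder biotin uptake or unhooking, every clone would lag, and I would mistake late departure for poor export. Site counts escape that problem, but cannot rescue me, since they can fall while transport recovers.

So I could claim only a RUSH delay. Its cause would be open, and after long starvation it can coexist with normal results from other cargoes. I will replace one follow-up with a self-aggregating FKBP cargo, released by 50 µM SLF ligand. The other becomes endogenous SNAP-tagged ERGIC-53, whose new puncta I can follow every few seconds without any trigger. I will test fed, 2-hour and 24-hour cells, and write "generally" only if both additions slow alongside RUSH.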